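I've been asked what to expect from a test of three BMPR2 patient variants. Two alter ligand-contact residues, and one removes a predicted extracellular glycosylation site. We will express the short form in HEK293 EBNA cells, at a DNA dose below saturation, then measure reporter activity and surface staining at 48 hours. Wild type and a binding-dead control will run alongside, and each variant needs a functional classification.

Most people would ask whether excess DNA will flatten the differences, but our dose is below saturation. What bothers me is that a single established stock defines normal for a function it wasn't selected for. Any stock brings its own biology, which then gets read as the mutation's. An inbred fly stock can hatch so poorly that, used as the sole control, it conceals a mutant's real harm to embryos.

Our stock was selected for making protein. I expect any strong binding defects to show, but the glycosylation variant may resemble wild type whether or not it is sound. This line can give a defective receptor normal signalling and surface staining, possibly through better folding, though the evidence is slight. The binding-dead control would fail as expected, and I could clear a harmful variant without any warning.

So I won't call anything normal from HEK293 EBNA alone. I'll retest every apparent pass in endothelial and liver-derived cells, matching construct, readout and timing. If I can get a mild folding mutant, I'll include it and distrust any host that passes it. A normal classification will require passing in both non-production hosts.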